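A platelet researcher would naturally credit any clot growth prevented by GsMTx-4 to force-sensitive channels, its advertised target. Yet this peptide also inhibits an ATP receptor that helps clots grow, so the channels can receive too much credit.

Lake ecologists use BES to suppress methane-making microbes, and read their contribution from the drop in production. In oxygenated water, however, BES can stimulate other methane production, possibly by photosynthetic bacteria, making that contribution look small. Both comparisons charge two effects to one target.

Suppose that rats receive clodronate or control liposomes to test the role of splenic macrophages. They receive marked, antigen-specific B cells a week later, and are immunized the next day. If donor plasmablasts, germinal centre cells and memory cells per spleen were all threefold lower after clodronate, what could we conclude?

These counts also register everything a treatment does, so any second effect gets assigned to the intended one. In mice, clodronate can profoundly shrink the whole splenic B cell pool, for unknown reasons. A pool one third the size could explain this entire apparent priming failure. Laboratories report mixed results, and in rats this is only a suspicion.

Conclude nothing about priming until you have counted total B cells with beads. If they have fallen, report that separately, and express each donor subset as a percentage of B cells in the same spleen. Check that unimmunized recipients have similar donor frequencies under both treatments, which would justify this normalization.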